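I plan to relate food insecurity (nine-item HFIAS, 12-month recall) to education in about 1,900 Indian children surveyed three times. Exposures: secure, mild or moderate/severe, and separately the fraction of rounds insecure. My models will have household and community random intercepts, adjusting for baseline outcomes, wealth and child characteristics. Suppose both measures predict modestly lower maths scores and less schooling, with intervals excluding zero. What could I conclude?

The obvious reading is that children in food-insecure households do modestly worse in maths and complete less schooling than otherwise similar children, and that more persistent insecurity goes with larger shortfalls.

Could the coding have produced this? Collapsing nine items into three categories loses detail, and a fraction of three rounds takes only four values. For that to create an association, though, the cut-points would need to have been chosen after looking at the outcomes, or the misclassification would need to track children's attainment. The categories are being fixed in advance, and the scoring rules make no use of educational results. Coarse grouping of this kind generally blurs a gradient, and merging moderate with severe just averages their effects. The two measures share the same answers, so they aren't independent replications, but their agreement shows that the finding doesn't hinge on one way of summarising them. Coding is not a credible explanation here.

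The straightforward reading holds. Both the level and the persistence of food insecurity are associated with modestly lower maths scores and less schooling, after accounting for baseline outcomes, wealth, child characteristics and clustering. I would report each category against the secure group, and the fraction coefficient as the contrast between always and never insecure, in score units and years of schooling with intervals. As the study is observational, I would describe these as adjusted longitudinal associations.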